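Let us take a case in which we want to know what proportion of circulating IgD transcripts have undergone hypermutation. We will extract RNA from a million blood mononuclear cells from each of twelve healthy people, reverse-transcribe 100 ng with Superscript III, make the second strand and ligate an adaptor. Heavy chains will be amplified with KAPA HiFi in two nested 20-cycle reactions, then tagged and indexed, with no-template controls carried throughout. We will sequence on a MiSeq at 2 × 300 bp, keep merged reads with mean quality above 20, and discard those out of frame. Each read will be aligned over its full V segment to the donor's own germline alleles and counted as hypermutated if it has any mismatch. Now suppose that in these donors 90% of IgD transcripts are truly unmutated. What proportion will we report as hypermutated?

Counting differences from germline works well for cloned, Sanger-sequenced antibodies, where base calls are very accurate, and for class-switched repertoires, where ten or twenty real mutations dwarf an occasional error. It relies on errors being rare relative to the signal. These IgD transcripts are mostly unmutated and are classified from single reads, so one wrong base anywhere in about 290 changes the result.

Using each donor's own alleles removes inherited differences, but technical errors remain. Reverse transcription might alter roughly 1–3% of V segments, and amplification with KAPA HiFi perhaps a few percent more. Sequencing is likely to contribute most. A mean quality above 20 is a permissive filter, since Q20 corresponds to one error per hundred bases. Merging corrects only the overlap, leaving much of V read once. The frame filter removes most insertions and deletions but leaves substitutions, and no-template controls detect only contamination.

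For the result to stay within five points of the true 10%, the combined error rate would have to be below about 0.02% per base. A realistic rough range is 0.1–0.5%. At 0.1%, about 25% of unmutated reads acquire a mismatch, and the reported proportion is 10% plus a quarter of 90%, or about 33%. At 0.2% it is about 50%, and at 0.5% nearly 80%. All twelve donors would share this bias, so their agreement would offer false reassurance.

The reported proportion will therefore be roughly half, plausibly 30–80% depending on the run, with most positives carrying only one or two mismatches. The remedy is to add unique molecular identifiers before amplification and build a consensus from several reads per molecule. Requiring at least two or three mismatches then suppresses residual reverse-transcription errors, at the cost of missing lightly mutated transcripts. An unmutated RNA control or the sequenced constant region can calibrate that threshold.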